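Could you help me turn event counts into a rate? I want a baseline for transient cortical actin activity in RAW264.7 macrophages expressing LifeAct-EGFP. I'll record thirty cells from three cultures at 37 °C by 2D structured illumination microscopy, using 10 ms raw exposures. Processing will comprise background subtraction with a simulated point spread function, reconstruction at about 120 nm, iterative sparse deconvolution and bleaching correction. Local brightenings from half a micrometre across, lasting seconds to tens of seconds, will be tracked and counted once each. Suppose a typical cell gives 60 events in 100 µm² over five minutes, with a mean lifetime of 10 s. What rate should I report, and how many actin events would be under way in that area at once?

Let's start with what we're dividing by. We watch 100 µm² for five minutes, so 60 events gives us 12 per minute in that area, or 0.2 per second. Before using that, we should ask whether the things counted are really actin events.

Structured illumination can leave stripes or honeycomb patterns, and sparse deconvolution can sharpen noise into spots that change between frames. To shift our rate by a fifth, these would have to supply about a dozen accepted tracks per cell. But noise artefacts mostly sit near the 120 nm resolution limit and flicker from frame to frame, while residual stripes are extended and periodic. Our events are local, at least four times wider than that limit, and last for seconds. They are large enough to be resolved in the summed raw frames without any reconstruction, so processing is unlikely to invent many of them.

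Could movement distort them? With the usual nine raw exposures, we collect an image in roughly a tenth of a second, plus readout. Actin moving at roughly 0.1 µm per second travels only about 10 nm in that time. It would need to move about ten times faster to cover even one resolution element, so motion shouldn't change our count either.

Now we can work out the overlap. Sixty events lasting an average of 10 s give us 600 event-seconds, spread across 300 s of recording, and we divide one by the other.

So we report 0.12 events per µm² per minute, equivalent to 12 per 100 µm² per minute, with an average of two events under way in that area at any moment. We describe this as the baseline for LifeAct-EGFP brightenings at least 0.5 µm across, and give the frame interval and the 10 s mean lifetime alongside it.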